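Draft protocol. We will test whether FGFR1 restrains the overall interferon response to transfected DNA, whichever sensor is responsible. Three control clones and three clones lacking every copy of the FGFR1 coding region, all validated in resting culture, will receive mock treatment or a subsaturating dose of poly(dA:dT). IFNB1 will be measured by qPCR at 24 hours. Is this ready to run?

Comments. Poly(dA:dT) can activate RIG-I as well as STING, but that is harmless here because you make no claim about the sensor.

Loss of function is being confirmed before a treatment, and a loss that the treatment reverses can masquerade as no effect. With shRNA, poly(dA:dT) can restore the silenced transcript within 24 hours, even though controls stay flat. Such recovery needs a gene to transcribe, and your deletion clones have none. Resting validation therefore holds at harvest, and you can proceed.

1. Seed all six clones at equal density.
2. Treat mock and stimulated wells in parallel.
3. Measure IFNB1 and the reference gene at 24 hours.
4. Test the genotype-by-stimulus interaction on ΔCq.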